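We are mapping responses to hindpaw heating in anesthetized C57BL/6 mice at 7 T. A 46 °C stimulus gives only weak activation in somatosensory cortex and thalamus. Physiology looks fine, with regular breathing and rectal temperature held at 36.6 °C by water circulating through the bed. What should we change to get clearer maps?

Most people would turn up the thermode, but first find out whether the bed is just as hot. Replacing a whole mouse's heat deficit through its belly can take contact temperatures of 44–47 °C, although the back stays around 35 °C. That exceeds the 40–42 °C nociceptor threshold and might inhibit responses elsewhere.

Calibrate thin fiber-optic probes at field. With a mouse in the bore and its core stable, read the skin–bed interface above the pipes, at mid-trunk and at the front, plus back, scalp and air. Do not average these, or you will hide the hot spot.

If contact is above roughly 39 °C, cut heat loss, because simply cooling the water will chill the animal. The best arrangement is a grid inside an enclosure whose floor and shell are heated separately, giving air near 36 °C. Verify that rectal, dorsal and ventral values are within about 0.5 °C of target, and compare them with the stimulus measured on the paw.

Then rerun your protocol. Stronger activation is plausible but unproven.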